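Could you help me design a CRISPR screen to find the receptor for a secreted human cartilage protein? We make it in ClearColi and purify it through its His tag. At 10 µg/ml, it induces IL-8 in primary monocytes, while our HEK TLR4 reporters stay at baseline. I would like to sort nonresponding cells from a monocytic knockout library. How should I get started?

Monocyte activation with silent TLR4 reporters can arise when bacterial contaminants, probably lipoproteins, accompany a ClearColi protein. Your screen could therefore find their receptor instead.

First, mix each milligram with 200 µl of washed polymyxin B resin for 8 hours at room temperature. This can sharply lower contaminant activity even without a TLR4 signal. Evidence is limited, so compare treated and untreated protein at equal, remeasured concentrations on monocytic reporters with added CD14. Sensitivity to synthetic lipopeptides alone does not qualify a line. Screen only if the IL-8 response survives cleanup and recurs with mammalian-expressed protein.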